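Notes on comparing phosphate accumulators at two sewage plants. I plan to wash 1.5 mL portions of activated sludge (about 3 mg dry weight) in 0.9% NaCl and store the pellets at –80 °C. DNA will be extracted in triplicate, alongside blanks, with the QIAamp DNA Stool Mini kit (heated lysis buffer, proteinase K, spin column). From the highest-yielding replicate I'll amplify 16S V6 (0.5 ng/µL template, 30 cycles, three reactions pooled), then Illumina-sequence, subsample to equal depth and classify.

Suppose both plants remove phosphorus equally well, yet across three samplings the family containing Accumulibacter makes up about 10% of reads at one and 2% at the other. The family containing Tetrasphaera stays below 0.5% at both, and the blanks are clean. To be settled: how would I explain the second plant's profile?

I couldn't explain it from these data, because my extraction may be hiding the organisms doing the work. In particular, I couldn't conclude that Tetrasphaera is scarce, or that an unknown accumulator must be responsible.

The kit relies on heat, detergent and proteinase K, with no mechanical disruption. That opens Gram-negative cells such as Accumulibacter reasonably well, but Tetrasphaera is a thick-walled actinobacterium growing in clusters within flocs. Much of its DNA could be discarded with the debris, so a population of several percent could plausibly read below 0.5%.

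Would the bias cancel, since both plants get the same treatment? Not for this question, as a group that is barely extracted can look rare at both even when one has far more. Clean blanks only address contamination, while replicates, pooled PCRs and subsampling all preserve the bias.

The Accumulibacter family probably is less abundant at the second plant. Tetrasphaera could be making up the difference, but a small, active Accumulibacter population or dosing with iron or aluminium could also give equal removal.

I'll switch to a bead-beating kit and compare both methods on spare pellets, check the dosing records, and fix fresh sludge for FISH with permeabilisation suited to Gram-positive cells. If Tetrasphaera rises sharply at the second plant, it becomes the leading candidate. If it stays low by both bead beating and FISH, I can believe it is scarce.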